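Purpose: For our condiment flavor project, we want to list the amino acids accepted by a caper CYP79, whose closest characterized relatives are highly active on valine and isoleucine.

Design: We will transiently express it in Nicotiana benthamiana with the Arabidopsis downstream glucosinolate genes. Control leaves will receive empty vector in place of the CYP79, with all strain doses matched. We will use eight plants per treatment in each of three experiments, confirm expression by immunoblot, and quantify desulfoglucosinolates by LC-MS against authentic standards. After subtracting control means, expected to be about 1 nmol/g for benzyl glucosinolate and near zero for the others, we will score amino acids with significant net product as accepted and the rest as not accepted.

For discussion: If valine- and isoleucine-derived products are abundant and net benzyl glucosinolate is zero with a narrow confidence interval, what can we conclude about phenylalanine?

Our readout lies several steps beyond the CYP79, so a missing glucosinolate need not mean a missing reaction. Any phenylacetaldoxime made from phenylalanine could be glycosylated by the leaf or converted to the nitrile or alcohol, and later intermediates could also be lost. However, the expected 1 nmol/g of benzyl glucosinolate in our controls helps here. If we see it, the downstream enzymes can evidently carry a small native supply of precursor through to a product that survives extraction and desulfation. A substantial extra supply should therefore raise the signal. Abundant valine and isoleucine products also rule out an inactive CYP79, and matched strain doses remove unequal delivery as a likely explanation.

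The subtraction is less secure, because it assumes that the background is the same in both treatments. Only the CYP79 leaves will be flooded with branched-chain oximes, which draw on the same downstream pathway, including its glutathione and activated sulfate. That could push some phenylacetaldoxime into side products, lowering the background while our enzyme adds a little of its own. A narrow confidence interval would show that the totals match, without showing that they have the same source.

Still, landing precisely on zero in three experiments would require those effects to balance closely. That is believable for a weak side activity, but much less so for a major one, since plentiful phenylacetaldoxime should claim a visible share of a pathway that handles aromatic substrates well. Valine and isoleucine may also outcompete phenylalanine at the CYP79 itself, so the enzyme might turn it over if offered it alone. Does a weak activity matter for what we intend to claim? It does, because our list says whether each amino acid is accepted at all. If the background persists, the benzyl glucosinolate could all come from the host. If competition removes the background, the same amount could all come from the caper enzyme. Empty vector cannot distinguish these cases, so the net value and its interval do not limit the enzyme's contribution.

We should list valine and isoleucine as accepted, record phenylalanine as unresolved, and report unsubtracted amounts beside the controls. We should also add a treatment with a comparably active CYP79 that uses valine and isoleucine but not phenylalanine, keeping strain doses matched. If benzyl glucosinolate disappears there yet persists with our enzyme, that would suggest weak but real phenylalanine use. If it stays at the empty-vector level, subtraction becomes defensible, and we can report no detectable conversion amid the leaf's competing amino acids.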